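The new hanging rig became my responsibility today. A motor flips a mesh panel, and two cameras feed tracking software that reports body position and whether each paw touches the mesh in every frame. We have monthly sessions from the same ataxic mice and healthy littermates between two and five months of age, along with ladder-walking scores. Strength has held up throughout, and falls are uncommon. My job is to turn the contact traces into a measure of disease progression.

My first thought was to use the percentage of frames with four paws attached as a stability score. But that would probably flatter the sickest mice. They keep their hindpaws planted, whereas healthy climbers can afford spells of hanging by the forelimbs. Progression might look like improvement.

I'll have the code detect bouts with hindpaw contact absent and forepaw contact maintained, and tentatively treat declining frequency as decline in function. Contact loss running directly into a fall needs its own label, as do missed grasps. Forepaw releases get no assigned direction.

I also need the count and summed duration of stationary bouts, which should rise with impairment. A 3 s filter could erase many, so I'll start at 1 s and freeze the setting after reviewing coded clips. Dividing by seconds hanging will make unequal sessions comparable. I'll still export latency and cutoff status.

There is little evidence across ages, and repeated testing may reduce exploration. I'll have someone verify detections blind, then run Spearman correlations against ladder errors within each genotype and age. If releases track errors, I'll revisit their meaning.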